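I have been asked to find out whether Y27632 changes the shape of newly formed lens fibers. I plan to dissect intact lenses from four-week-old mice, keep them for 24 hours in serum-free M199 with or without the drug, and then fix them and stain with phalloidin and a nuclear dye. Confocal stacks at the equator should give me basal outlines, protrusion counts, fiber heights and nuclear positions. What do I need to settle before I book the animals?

The medium matters most. After a day in plain serum-free medium, equatorial fibers lose their hexagonal bases and grow extra protrusions. My vehicle group would already be misshapen, so I would be measuring the drug against a distorted baseline.

I will add 1 ng/mL FGF2 to M199 with 0.1% BSA, for both drug and vehicle. That keeps the youngest fibers near normal and supports elongation. I won't borrow the roughly 100 ng/mL used for explants, since even 5–25 ng/mL suppresses protrusions further and packs the tips more tightly.

Next comes the drug. I will use 50 µM Y27632 and give the controls the same volume of water. Fibers may look abnormal at around 100 µM in this medium, and that limit is loosely defined, so I will stay well below it. I expect shorter young fibers with nuclei shifted apically.

I also want to know whether the drug reduces protrusions. FGF2 could hide that by removing them first, so I need another drug and vehicle pair without FGF2.

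Finally, I will fix some littermate lenses straight after dissection and stain them alongside the cultured ones. That makes five groups. I will compare the FGF2 controls with the fresh lenses in two zones. The youngest fibers, still anchored at the fulcrum, should have smooth hexagonal bases. Fibers that have just detached normally begin to form posterior lamellipodia, and even 1 ng/mL suppresses these, so I mustn't credit their loss to the drug.

If spikes persist among the hexagons, my first try will be fresh FGF2 stock or a higher dose. If the lamellipodia are missing and I need to score them, I will try a lower dose. If the youngest fibers match the fresh ones, I will keep 1 ng/mL and measure the drug's effect on them against that control.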